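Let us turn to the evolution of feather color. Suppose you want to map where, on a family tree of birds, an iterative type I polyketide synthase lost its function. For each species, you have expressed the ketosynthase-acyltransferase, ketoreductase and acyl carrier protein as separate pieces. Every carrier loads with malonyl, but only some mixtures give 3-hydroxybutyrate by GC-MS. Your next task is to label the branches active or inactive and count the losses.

Those losses could be your own creation. Once snipped out, a carrier may load beautifully and still make nothing with its functional ketosynthase, however you adjust its ends or the conditions. So give every species a parallel reaction with *E. coli* holo-ACP, a naturally independent carrier, from day one. Match holo concentrations, and check loading and ketosynthase priming. Any ketosynthase-dependent product means that branch retains condensation. We know this rescue from just one enzyme, so where both carriers fail, suspect your ketosynthase fragment and write "unknown" until you have tested the intact synthase.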